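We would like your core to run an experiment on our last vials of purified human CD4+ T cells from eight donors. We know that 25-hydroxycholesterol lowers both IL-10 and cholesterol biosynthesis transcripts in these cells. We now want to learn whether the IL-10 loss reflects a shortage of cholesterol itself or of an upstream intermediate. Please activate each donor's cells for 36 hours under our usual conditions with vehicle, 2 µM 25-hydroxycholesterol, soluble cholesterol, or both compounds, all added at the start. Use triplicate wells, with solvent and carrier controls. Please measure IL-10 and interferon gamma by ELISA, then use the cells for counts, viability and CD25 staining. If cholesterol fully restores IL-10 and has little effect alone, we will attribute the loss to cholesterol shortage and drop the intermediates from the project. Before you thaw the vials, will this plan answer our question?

The logic of the rescue is that added cholesterol replaces the end product while the biosynthetic pathway stays suppressed. Only under that condition does recovery of IL-10 show that the intermediates are dispensable. Eight paired donors provide reasonable replication, and counts, viability, CD25 and interferon gamma should expose toxicity or a general change in activation. None of these shows whether the suppression persists.

There is a specific reason it might not. Soluble cholesterol is usually supplied in methyl-beta-cyclodextrin, with the carrier in considerable excess, and cyclodextrin also binds oxysterols. When both compounds enter the medium together, some of the 2 µM 25-hydroxycholesterol could be held by the carrier or in cholesterol aggregates and never reach its targets. A carrier-only well cannot reveal this. Even empty carrier plus oxysterol is an imperfect comparison, since unloaded cyclodextrin extracts cholesterol from cells.

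If enough oxysterol were sequestered, the pathway would resume, restoring the intermediates along with cholesterol. IL-10 would recover fully, and cholesterol alone would do little. That is precisely the result proposed for dropping the intermediates, and it could occur even if one of them were responsible. How much sequestration will occur is uncertain, but no vials would remain to find out.

The known fall in biosynthesis transcripts offers a test. If they rebound alongside IL-10 in the combined treatment, the block has been lifted and the rescue cannot separate the explanations. If they stay as low as with oxysterol alone while IL-10 recovers, a shortage of intermediates becomes much less likely. Cholesterol can itself lower these transcripts, so that outcome would support continued pathway suppression without proving unchanged oxysterol exposure.

As written, the plan will not settle the question. The vials should be thawed once it includes saving cells from every condition at 36 hours for qPCR of HMGCR, HMGCS1 and SQLE, with the intermediates set aside only if IL-10 returns while those transcripts remain suppressed.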